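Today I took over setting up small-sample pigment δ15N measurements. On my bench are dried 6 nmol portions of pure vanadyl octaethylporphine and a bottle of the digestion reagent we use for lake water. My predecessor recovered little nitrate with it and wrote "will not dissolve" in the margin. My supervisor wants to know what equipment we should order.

We may need only sodium hydroxide. Persulfate uses up about two hydroxides per molecule as it breaks down, so I suspect that bottle's alkalinity before the pigment's solubility. With ample base, this standard converts almost entirely without ultraviolet pretreatment. I will mix 0.05 M potassium persulfate in 0.5 M NaOH, add 1 mL per vial, seal, and autoclave at 120°C for 55 minutes. Each should give close to 24 nmol of nitrate after blank subtraction. The evidence covers only pure standards, so natural extracts would still need irradiation until I had checked them both ways.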